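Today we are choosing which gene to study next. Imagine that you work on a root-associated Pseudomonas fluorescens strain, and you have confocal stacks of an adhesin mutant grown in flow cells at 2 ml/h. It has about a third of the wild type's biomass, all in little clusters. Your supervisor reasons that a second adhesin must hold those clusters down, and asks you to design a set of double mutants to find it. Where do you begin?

Begin by flushing fresh channels at a higher flow, all at the same rate for the same time, and watching whether those clusters stay. Pick a rate that clears drifting cells but leaves spare wild-type biofilm intact. Why? At a trickle, cells can simply lie on the glass, and your software calls them biofilm. A mutant that barely attaches then looks partly competent, and you spend months hunting an adhesin that may not exist. Next, stain the remainder with SYTO 9 and propidium iodide. Build your double mutants once you have seen attached, living clusters.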